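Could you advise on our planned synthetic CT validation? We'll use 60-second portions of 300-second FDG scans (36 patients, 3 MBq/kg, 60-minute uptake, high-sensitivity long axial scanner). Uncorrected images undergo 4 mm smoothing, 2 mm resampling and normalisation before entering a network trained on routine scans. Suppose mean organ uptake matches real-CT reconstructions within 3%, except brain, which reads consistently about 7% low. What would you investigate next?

Count starvation is the first candidate. A 70 kg patient receives 210 MBq, decaying to about 145 MBq by imaging. Keeping one fifth of the counts raises noise about 2.2-fold, but several-fold greater sensitivity roughly compensates relative to conventional scanners. With 4 mm smoothing and high brain uptake, noise is unlikely to cause a consistent regional bias.

Skull attenuation fits better. Bone attenuates at roughly 0.15 per cm, against 0.096 for soft tissue. Across about 1.3 cm of skull, counting entry and exit, treating bone as soft tissue lowers uptake by roughly 7%. Thin bone is poorly visible in uncorrected PET, although the whole deficit would require most of its excess attenuation to be missed. An omitted head holder could contribute a few percent.

Normalisation could worsen this if it clips high intensities, since the brain would saturate first, obscuring boundaries that help locate the skull.

The next step is to compare synthetic and real attenuation maps of the head, checking skull thickness, density and holder inclusion. Substitute the real skull, then the holder, and reconstruct the same 60-second data. Underestimated head attenuation, chiefly skull, is the likeliest explanation. If confirmed, inspect the inputs for clipping before fine-tuning on head anatomy.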